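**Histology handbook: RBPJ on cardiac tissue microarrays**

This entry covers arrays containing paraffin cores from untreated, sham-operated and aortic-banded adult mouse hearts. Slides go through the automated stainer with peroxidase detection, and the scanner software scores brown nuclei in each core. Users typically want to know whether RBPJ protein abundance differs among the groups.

Most users would load any stocked anti-RBPJ, perhaps T6709, and lengthen development for pale cores. Follow these steps instead.

1. Load a total-RBPJ antibody, such as Cell Signaling's D10A4, because T6709 mirrors Notch activity and barely stains resting heart despite the protein being present.
2. Require nuclear staining in untreated cores before scoring, because a falsely blank baseline makes activation after banding look like increased expression.
3. Run both clones on consecutive array sections once, because other facilities' results are mixed and the difference needs checking on our stainer.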